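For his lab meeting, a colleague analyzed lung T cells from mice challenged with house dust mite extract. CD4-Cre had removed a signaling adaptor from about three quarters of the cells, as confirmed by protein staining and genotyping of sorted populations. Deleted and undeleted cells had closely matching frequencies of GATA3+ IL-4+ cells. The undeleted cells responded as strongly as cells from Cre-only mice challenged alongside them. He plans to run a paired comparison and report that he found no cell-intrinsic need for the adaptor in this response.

His plan is sound. A match between deleted cells and Cre escapers becomes misleading when the deleted majority stops supplying a shared inducing cytokine, such as IL-4, and the escapers fail for lack of it. The sign of that problem is that escapers respond worse than cells in separate, equally challenged control animals. Here they respond as well as the Cre-only controls. The inducing signal was evidently available, and cells without the adaptor made full use of it. The escapers are valid controls, and there is no reason to spend months on mixed bone marrow chimeras.

He should go ahead by gating live single CD4+ T cells, dividing them by adaptor staining, and calculating the difference in GATA3+ IL-4+ frequency for each mouse. The paired test should treat the mouse as the unit, and he should report the mean difference with its confidence interval so that readers can see how large a defect remains possible. His conclusion can stand as worded for this challenge and readout.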